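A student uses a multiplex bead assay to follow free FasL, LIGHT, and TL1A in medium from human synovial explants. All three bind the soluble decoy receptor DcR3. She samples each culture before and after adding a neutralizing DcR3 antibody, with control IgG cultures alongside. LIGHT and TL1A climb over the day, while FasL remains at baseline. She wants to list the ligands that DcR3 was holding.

**Question 1. Can she leave FasL off her list?**

She cannot rule it out. Whatever the instrument, a bound pool appears as a rise only if ligand is released. A neutralizing antibody can dislodge some ligands and leave others attached, even at overlapping sites.

**Question 2. Which experiment should come next?**

She should challenge preformed complexes. She loads immobilized DcR3 with each ligand separately, then incubates for about six hours with ligand alone, ligand plus isotype, or ligand plus antibody at doses bracketing her culture dose. Ligand concentration stays fixed. After washing, she detects retained ligand within the unsaturated range. With background removed, the displaced fraction is 1 − (antibody signal / isotype signal). Her bead assay must also be unaffected by the antibody and lose signal with excess DcR3, although neither check demonstrates release.

**Question 3. How does the outcome change her interpretation?**

If FasL is displaced, either little was bound or the released protein disappeared quickly. If it is retained, her time course cannot answer the question, and she needs a validated displacer, a complex assay, or DcR3 depletion.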